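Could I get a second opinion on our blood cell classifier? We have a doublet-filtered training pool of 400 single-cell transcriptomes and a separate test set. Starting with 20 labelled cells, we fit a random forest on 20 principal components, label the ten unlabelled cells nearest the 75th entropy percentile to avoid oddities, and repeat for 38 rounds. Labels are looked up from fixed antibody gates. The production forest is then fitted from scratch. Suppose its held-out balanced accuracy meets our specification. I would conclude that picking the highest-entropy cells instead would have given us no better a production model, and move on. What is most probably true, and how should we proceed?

I'll start with the label budget. There are 20 initial cells plus 38 rounds of ten, which makes 400, the entire training pool. By the last round only ten cells remain, and they get picked whatever their entropy. A highest-entropy rule would therefore end with exactly the same labelled cells.

Ordinarily I would object that meeting a specification says nothing about an untested alternative. Here, though, the alternative could only matter if the order of acquisition left some trace in the final model. Could it alter the labels? They come from fixed antibody gates, so there is no annotator to drift or learn. Could early forests carry their biases forward? The production forest is fitted from scratch, so they cannot. The principal components should also match, whether computed once on the pool or recomputed on the final 400 cells.

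That leaves row order and random seeds, which can change bootstrap samples and shift held-out accuracy a little. This is ordinary forest randomness and favours neither rule. Imperfect gates, rare cell types and any remaining doublets affect both versions equally, since even the oddities being avoided are included eventually.

Your conclusion is therefore almost certainly right, because both rules supply the same training data and give the same expected performance. The passing score shows that the model is adequate, while the equivalence follows from exhausting the pool and would not extend to a smaller labelling budget. Go ahead with the production model, with no comparison run. If you retrain on this pool, you can simply look up all 400 labels and fit once.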